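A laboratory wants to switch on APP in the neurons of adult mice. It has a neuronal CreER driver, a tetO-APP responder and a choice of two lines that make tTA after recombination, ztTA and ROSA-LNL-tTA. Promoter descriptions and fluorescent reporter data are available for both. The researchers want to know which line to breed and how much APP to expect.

APP appears only if CreER excises the stop cassette, the converter supplies enough tTA, and tTA activates the responder. Roughly,

fold APP = 1 + (fraction excised × fraction of those supplying tTA × relative responder output).

Any zero leaves onefold, whatever the promoter. Reporter data measure these terms in another cross, so they cannot exclude a zero here. With neuronal CreER and tetO-APP, the stronger-looking ztTA can yield nothing detectable. Start with ROSA-LNL-tTA and expect two- to threefold. The evidence is narrow, so blot a few induced triples for human APP before expanding.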